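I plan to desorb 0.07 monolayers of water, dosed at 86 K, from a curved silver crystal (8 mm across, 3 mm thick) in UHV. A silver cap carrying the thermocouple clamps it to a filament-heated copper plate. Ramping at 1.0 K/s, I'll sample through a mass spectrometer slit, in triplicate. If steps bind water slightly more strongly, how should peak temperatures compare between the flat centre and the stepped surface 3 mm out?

I expect a small shift, so I first wonder whether uneven heating could imitate it. Silver's thermal diffusivity is roughly 2 cm²/s at these temperatures, so heat crosses 3 mm in about 0.05 s. At 1.0 K/s, that implies local differences of roughly 0.05 K. By comparison, an extra 1 kJ/mol of binding moves a peak near 150 K by roughly 4 K. The gradient would need to be tens of times larger to compete, and heat flow through the clamp or by radiation is unlikely to sustain that in such a thick conductor. Any lag between crystal and thermocouple should be essentially common to both positions.

I also consider that water clusters on silver, so hydrogen bonding supplies much of the desorption energy and could dilute the step effect. At only 0.07 monolayers, however, mobile water can reach the steps and a substantial share can bind at or beside them, so I expect the contrast to survive.

I therefore expect the stepped surface 3 mm out to peak at a slightly higher temperature than the flat centre, plausibly by a few kelvin, reflecting its stronger binding.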